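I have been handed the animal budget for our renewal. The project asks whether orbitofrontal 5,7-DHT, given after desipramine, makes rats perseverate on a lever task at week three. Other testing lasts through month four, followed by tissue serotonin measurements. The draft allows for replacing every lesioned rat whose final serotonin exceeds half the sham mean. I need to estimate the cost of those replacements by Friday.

Those final concentrations will come from cortex that surviving raphe neurons have had months to reinnervate. I should expect roughly sham values, even after an 80% loss at week three. Our rule could discard nearly every successful lesion, and replacements would recover too.

I will delete it and budget for separate, identically infused rats and shams, collected at week three. For 80% power at two-sided 0.05, I need 16 × (SD/difference)² + 1 per group. Assuming 30/80, that means four, plus spares. Recovery evidence is sparse, so our month-four assay will check it.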